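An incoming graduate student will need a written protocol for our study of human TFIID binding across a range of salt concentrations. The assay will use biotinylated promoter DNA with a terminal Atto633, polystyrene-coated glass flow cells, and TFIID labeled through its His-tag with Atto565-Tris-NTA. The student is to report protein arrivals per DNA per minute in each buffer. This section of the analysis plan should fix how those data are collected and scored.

The protocol will require cutting Atto633 off the DNA after mapping and before TFIID is added. This dye appears to attract TFIID labeled in our way, and the resulting events would coincide with the DNA and survive subtraction of surface background.

The student will follow these steps:

1. Amplify the template with a unique NdeI site in the dye-bearing primer and biotin at the opposite end.
2. Tether the DNA and store its coordinates.
3. Digest in the flow cell to release about ten nucleotides with the dye, then wash.
4. Introduce TFIID in the test buffer, count arrivals at the stored coordinates, and subtract the rate at DNA-free positions.

Is this certain to eliminate false binding? The student can count on losing roughly 95% of the dye while the promoter stays tethered. The approach also applies whether the dye attracts the protein's label or the protein itself. How far false binding falls is not established, however, so that percentage must be quoted only for dye removal. Digestion will be a standard step at every salt concentration.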